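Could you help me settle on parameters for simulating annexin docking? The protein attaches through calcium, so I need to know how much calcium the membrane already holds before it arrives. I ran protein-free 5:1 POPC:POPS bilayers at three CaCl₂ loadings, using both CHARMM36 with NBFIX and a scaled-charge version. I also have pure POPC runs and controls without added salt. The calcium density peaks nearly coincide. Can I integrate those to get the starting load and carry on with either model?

Base both the starting load and your choice of model on calcium that directly touches lipid oxygens. Integrating a peak also captures hydrated ions at the same depth. NBFIX alters short-range contact, so matching peaks can conceal very different loads.

1. Select all phosphate and ester carbonyl oxygens, plus the POPS carboxylate oxygens, which calcium can favor under NBFIX.
2. Locate the first minimum of the calcium–oxygen radial distribution function in each model. Expect about 0.325 nm, and verify that small shifts hardly change your answer.
3. Count the ions within that periodic distance of any selected oxygen, once per ion per frame. Average, then divide by the lipids in both leaflets.
4. Calculate bulk calcium as 55.5 M times the calcium-to-water ratio farthest from the bilayer. Equal loadings need not leave equal concentrations.
5. Plot bound calcium per lipid against bulk concentration, one point per run, adding an experimental isotherm where available.
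6. For pure POPC, calculate the headgroup α and β order parameters, S = ⟨3cos²θ − 1⟩/2, with θ between the C–H bond and the membrane normal. Compare their shifts from the salt-free control with NMR at matching concentration. This check is unreliable for PS.
7. Measure contact durations and confirm that ions repeatedly attach and leave, since a steady count alone does not establish convergence.

On pure POPC, expect charge scaling to fall slightly below experiment and NBFIX well below it. Do not transfer that ranking to your mixture, where the affinities may be similar. The evidence for PS is thinner and varies with the membrane, so compare your own counts and durations at equal bulk calcium.

Read the starting load from the mixture curves at your intended concentration. If the models disagree there and experiment cannot separate them, run the docking with both.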